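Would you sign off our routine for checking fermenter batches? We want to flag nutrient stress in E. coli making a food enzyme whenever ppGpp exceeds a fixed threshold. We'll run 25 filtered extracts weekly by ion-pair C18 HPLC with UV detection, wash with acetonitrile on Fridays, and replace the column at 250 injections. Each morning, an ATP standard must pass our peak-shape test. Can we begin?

Your quality check uses a different compound from the one that drives the decision. A stand-in only reveals faults to which it is equally sensitive, so material accumulating from samples can ruin the real measurement while the check keeps passing.

ATP can look acceptable when ppGpp has already split into sharp and flat components. This can start after 30–50 injections, in your second week, probably as divalent metals collect despite solvent washing. Integrating the sharp component alone could put a stressed batch below your threshold.

Amend the routine before you begin. Add a ppGpp standard every ten injections, comparing area and shape with the new column's. Confirm pH 8 compatibility, then wash with 50 mM EDTA, pH 8.0, initially every 20–25 injections, counting standards. Rinse with 5% acetonitrile before and after, do your organic wash, and reload the ion-pair reagent. Finally, spike extracts to your threshold concentration. If you can't quantify that level on a freshly washed column, base the batch decision on a separate anion-exchange run.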